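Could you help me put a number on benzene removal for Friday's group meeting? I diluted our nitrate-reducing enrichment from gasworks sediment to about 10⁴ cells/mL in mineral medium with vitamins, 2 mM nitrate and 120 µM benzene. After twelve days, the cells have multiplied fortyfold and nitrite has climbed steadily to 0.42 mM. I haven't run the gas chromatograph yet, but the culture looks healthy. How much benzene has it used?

Your nitrite is still climbing steadily after a heavy dilution into medium containing vitamins. That suggests little or no benzene has been used. Other community members can grow first, apparently on those additives, so dividing by 15 to claim 28 µM would mislead.

On Friday, report nitrate-reducing activity with benzene removal unconfirmed. Measure benzene by gas chromatography against uninoculated bottles, and check whether benzene-free cultures make similar nitrite. Keep following nitrate too. Degradation is more likely once nitrite accumulation slows and falls behind nitrate loss, but confirm that directly.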